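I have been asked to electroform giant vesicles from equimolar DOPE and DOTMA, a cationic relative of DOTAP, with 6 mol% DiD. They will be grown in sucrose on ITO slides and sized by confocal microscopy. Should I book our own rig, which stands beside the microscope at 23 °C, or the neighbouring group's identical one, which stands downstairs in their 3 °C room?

Convenience favours ours, and both lipids are fluid there. But that judges a mixture by its main ingredients, when about one molecule in seventeen is something else. An additive at that level can change how the whole material packs. Swelling probably needs sheets that can come apart, and a film can be perfectly fluid while its layers are joined together.

My additive is a carbocyanine, a class of dye that is especially good at promoting nonlamellar structures in DOPE/DOTAP. With about 5 mol% aromatic dye, that mixture is lamellar at 4 °C, can form connections by 20 °C, and gives essentially no usable giant vesicles without cooling, even with plasma cleaning and a stronger field. With DOTMA I can only suspect the same. If I am right, our rig would give an empty chamber, and I might write off a workable composition.

I want a temperature at which the complete mixture is lamellar, so I will start downstairs. I will fill plasma-cleaned chambers with 150 mM sucrose and swell for three hours at 3 ± 1 °C, raising the amplitude from our DOPC value over successive runs. Then I will repeat one run at 23 °C with everything else identical, and count the vesicles that settle in matched glucose. If my suspicion holds, the cold chamber should give clearly more.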